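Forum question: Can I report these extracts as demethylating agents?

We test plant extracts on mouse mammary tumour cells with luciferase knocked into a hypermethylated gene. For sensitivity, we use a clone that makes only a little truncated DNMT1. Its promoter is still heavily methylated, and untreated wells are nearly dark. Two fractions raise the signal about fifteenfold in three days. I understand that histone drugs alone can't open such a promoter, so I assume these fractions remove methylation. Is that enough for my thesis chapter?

Best answer: Bisulfite-sequence the promoter from treated and vehicle wells before you call either fraction demethylating. In a clone like yours, inhibiting EZH2, EED or class I HDACs can raise a reporter tenfold or more while methylation stays put.

The rule you quote applies to cells with intact DNMT1. That protein also helps recruit histone-modifying repressors, and a scarce, shortened version probably maintains methylation while recruiting them badly. Dark wells can therefore hide a gene that is ready to switch on.

Run your fractions on the clone and its parent for 72 hours, beside dose series of decitabine, tazemetostat (around 1 µM) and mocetinostat (around 300 nM). Divide each signal by the same line's vehicle signal. Histone-directed activity should be much weaker in the parent. If a fraction induces without lowering methylation, follow up with qPCR of several methylated genes and promoter ChIP for H3K27me3 loss or H3K27ac gain.

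The evidence comes from one human cell background and one allele, and the recruitment explanation is unproven, so those controls matter in your mouse cells.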